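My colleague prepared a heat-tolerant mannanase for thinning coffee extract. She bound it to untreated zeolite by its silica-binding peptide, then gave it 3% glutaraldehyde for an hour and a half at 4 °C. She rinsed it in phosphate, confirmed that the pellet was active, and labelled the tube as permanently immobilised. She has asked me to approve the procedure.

I would ask her to repeat it at 10%. With no amines on the zeolite, permanence requires thorough linking between enzymes, and even 3% in the cold can leave roughly a fifth removable. Phosphate rinsing hides this because the peptide still holds. She should put both preparations and an uncrosslinked sample through three five-minute rounds of 1 M betaine, pH 6, assaying starting material, eluates and pellets. That estimate rests on a different enzyme, so she can keep 3% if it stays active and releases nothing while the uncrosslinked sample elutes.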